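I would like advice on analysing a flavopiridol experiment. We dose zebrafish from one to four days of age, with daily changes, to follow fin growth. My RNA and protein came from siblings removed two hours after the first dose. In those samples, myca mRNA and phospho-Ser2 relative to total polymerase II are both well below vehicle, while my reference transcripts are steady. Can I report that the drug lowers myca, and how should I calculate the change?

Yes, you can. Direction becomes doubtful after a day or more of exposure, when phosphorylation may have recovered or a transcript may have rebounded. Your samples were taken at two hours, with inhibition confirmed at the same moment, so the ordinary analysis applies.

Subtract the mean reference Ct from the myca Ct to get ΔCt. Subtract each clutch's vehicle ΔCt from its treated ΔCt, and report fold change as 2^(−ΔΔCt), assuming near-perfect amplification efficiency. Calculate the confidence interval across clutches before converting. State that flavopiridol acutely lowers myca, consistent with CDK9 supporting its expression.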